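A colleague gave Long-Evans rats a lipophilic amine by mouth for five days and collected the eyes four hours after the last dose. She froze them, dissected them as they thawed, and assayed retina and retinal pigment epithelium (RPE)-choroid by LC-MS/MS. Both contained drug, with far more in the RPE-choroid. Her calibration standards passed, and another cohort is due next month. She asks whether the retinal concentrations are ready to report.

They are not ready. Retina from thawed or fresh eyes tends to carry pigment, and lipophilic amines often bind melanin. If f is the contaminating mass fraction and R is the RPE-choroid/retina concentration ratio, measured/true = 1 + f(R − 1). At R = 100, just 1% contamination doubles the result. She should briefly fix the next cohort's eyes so that the layers part more cleanly.

1. Choose the extraction solvent first. Incubate 1 µM drug with 1 mg/mL melanin for two hours, centrifuge, and measure recovery from the pellet. Try 4:1 ethanol:water with and without 100 mM ammonium hydroxide.
2. Immediately after euthanasia, with the eye still in place, draw about 10 µL of aqueous with a 30G syringe. Puncture 2 mm behind the limbus with a 20G needle and collect about 6 µL of vitreous through a pulled, broken-tipped capillary. Freeze both.
3. Enucleate, trim, and **fix in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature**. Less time leaves the tissue soft, and more makes it brittle.
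4. Blot, cut around the limbus, and remove the cornea, iris-ciliary body and lens.
5. Quarter the cup, clear the vitreous, and free the retina at the optic nerve and ora serrata. Lift it, pick off pigment, and discard badly contaminated pieces.
6. Peel RPE-choroid from sclera, excluding ciliary remnants, and weigh each tissue.
7. Confirm separation histologically, since melanin absorbance misses contamination below about 1%.

Drug loss in pigmented eyes should be small, but the evidence covers few compounds. She should fix one eye per validation animal and dissect the other fresh, keeping retina, RPE-choroid and sclera together in both. Recovery is 100 × fixed/fresh concentration, with left-right fluid differences indicating noise. This check cannot exclude retinal loss or movement between layers.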